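Baker's yeast displaying the sugar-binding protein Cea1A fail to adhere specifically to untreated New England Biolabs chitin beads in a brief assay, but bind efficiently once the beads are partially digested with chitinase. Using the beads as supplied therefore misses a working binder, even with confirmed display.

Purified Cea1A binds chitin's building block, N-acetylglucosamine (GlcNAc), with a dissociation constant near 10 µM. It mainly recognizes β-linked GlcNAc at a chain's non-reducing end. Digestion probably helps by creating or exposing these ends, although it could instead improve cell contact by loosening the bead surface.

For this system, digest the beads first. Almost all displaying cells left after washing are then attached, while non-displaying cells still adhere poorly. The following procedure includes the check for other systems.

1. Reserve some untreated beads. Partially digest the rest with mixed endo- and exochitinases from *Trichoderma viride*.
2. Digestion settings aren't established, so first try 0.1–1 mg/mL enzyme at pH 6 and 25 °C for 15, 60 and 240 minutes. Wash out released sugars, which could compete for binding.
3. Test displaying and non-displaying cells on both untreated and digested beads. One workable recipe is to suspend fluorescently stained cells in SC-4 yeast medium with 10 mM CaCl₂ and mix them 3:1 with beads.
4. Add 1 mL of that medium to 200 µL of mixture, invert, and incubate for two minutes. Invert again, let settle for ten seconds, and remove the supernatant. Repeat this wash once.
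5. Count free and attached cells in ten microscope fields, and compare attached cells per bead. Cea1A also makes cells clump, so don't mistake clumping for bead binding.

If untreated beads already bind displaying cells specifically, skip digestion. If only digested beads do, use them, and check sugar specificity by competition with free GlcNAc. If neither does, vary the digestion and check display, calcium and binding to a defined GlcNAc ligand before calling the result negative. If non-displaying cells also bind, reduce background first.

Whether the failure extends to other end-binding proteins, hosts, chitin materials, insoluble polysaccharides or soluble-protein pull-downs isn't established. Run the same comparison there, with a suitable enzyme and non-binding control.

Purified Cea1A binds soluble GlcNAc and arrayed glycans capped with β-linked GlcNAc without digestion. Untreated beads remain right for their intended use, purifying standard chitin-binding-domain fusions. If your question is whether cells stick to a material as supplied, leave it untreated. If it is whether an end-binding protein can mediate adhesion at all, include digested beads before concluding that it cannot.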